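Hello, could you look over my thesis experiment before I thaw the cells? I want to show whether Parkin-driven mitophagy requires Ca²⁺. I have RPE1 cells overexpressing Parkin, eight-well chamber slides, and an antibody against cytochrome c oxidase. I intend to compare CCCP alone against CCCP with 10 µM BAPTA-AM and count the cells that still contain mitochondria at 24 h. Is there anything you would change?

Yes, use 5 µM BAPTA-AM. In your cells, 10 µM markedly cuts general autophagic flux, so retained mitochondria would not demonstrate a mitophagy-specific Ca²⁺ requirement. Expect milder inhibition at 5 µM, with no detectable flux change. Treat for 3 h, then allow 21 h in fresh medium. Before trying other doses, check LC3 turnover with bafilomycin A1.

Whether the lower dose acts through chelation or off target is unresolved. Run your slides at 5 µM, and add a mitochondrial Ca²⁺ uniporter knockdown, with its own flux control, as independent evidence.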